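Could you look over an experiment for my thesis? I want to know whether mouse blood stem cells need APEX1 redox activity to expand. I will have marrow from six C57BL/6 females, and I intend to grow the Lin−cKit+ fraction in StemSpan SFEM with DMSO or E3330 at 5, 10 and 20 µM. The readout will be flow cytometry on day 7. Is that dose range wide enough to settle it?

A quick run of this design would give you a flat dose curve and the false impression that redox activity is unnecessary. E3330 leaves expansion apparently intact in SFEM even when you add more. In polyvinyl alcohol (PVA) medium, your lowest dose costs about half the phenotypic stem cells by day 7. Changing the medium matters far more than widening the range.

Seed the cells in PVA at 100,000 per ml, on fibronectin, under 5% oxygen. Give every mouse its own DMSO and treated wells. Center your titration on 5 µM E3330, looking for activity with little toxicity, and add 2 µM APX2009 wells so the conclusion does not hang on one compound. Exchange about 65% of the medium every two to three days, with drug in the fresh portion.

Use counting beads on days 3 and 7 to obtain Lin−Sca-1+cKit+CD150+CD48− cells per well, since a shrinking population can still gain in percentage. If both compounds bring that number below the paired DMSO value, write that APEX1 redox activity supports expansion in PVA culture.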